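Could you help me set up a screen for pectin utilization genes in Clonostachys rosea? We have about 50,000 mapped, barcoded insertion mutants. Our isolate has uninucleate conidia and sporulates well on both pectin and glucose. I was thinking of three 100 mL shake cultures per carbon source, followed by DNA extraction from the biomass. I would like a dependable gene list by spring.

I would run this on agar and sequence newly formed conidia. With submerged mycelium, replicate fitness correlations can be as low as about 0.1, while something like 0.6 is a reasonable hope for spores. The evidence is slim and the cause unsettled, so begin with a pilot. Look at replicate agreement as well as known pectin genes, because those can show up even amid mostly random scores.

Revive the library on rich agar with amino acids, nucleobases, and vitamins. Collect fresh conidia, freeze a reference portion, and spread the rest in triplicate on minimal agar containing 1% pectin or 1% glucose. The glucose plates expose mutants that simply sporulate badly. Once new conidia mature, harvest and thoroughly mix each replicate for extraction.

Use insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene across the compared samples. Average log2(final/reference relative abundance) within each gene. A hit needs a score below −1.5 and a score divided by its standard error below −3, against both the frozen portion and glucose. Expect many genes to go unscored, and leave time to test individual mutants.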